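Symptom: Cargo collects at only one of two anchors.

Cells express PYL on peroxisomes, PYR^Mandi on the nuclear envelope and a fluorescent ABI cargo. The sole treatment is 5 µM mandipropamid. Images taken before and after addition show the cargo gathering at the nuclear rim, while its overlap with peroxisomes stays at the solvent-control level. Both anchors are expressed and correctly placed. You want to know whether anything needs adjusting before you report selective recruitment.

No adjustment is needed. This receptor combination loses selectivity when cells receive micromolar ABA-AM, which weakly activates the engineered PYR^Mandi as well as PYL. Your cells received only mandipropamid, which produces no detectable PYL–ABI binding even at 5 µM. Cargo-free peroxisomes are therefore the expected outcome. Keep the dose, subtract background, and calculate the cargo's colocalization with each anchor before and after addition. Compare those changes with the solvent control across independent replicates, and report selective recruitment to the nuclear envelope.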